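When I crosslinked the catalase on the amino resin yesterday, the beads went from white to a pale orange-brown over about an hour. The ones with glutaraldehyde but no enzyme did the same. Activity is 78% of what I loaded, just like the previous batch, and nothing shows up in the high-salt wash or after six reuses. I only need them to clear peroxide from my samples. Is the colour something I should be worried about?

No, that colour is normal. Glutaraldehyde reacts with the resin's amino groups to form conjugated products that turn the beads yellow to orange-brown. Your enzyme-free beads did the same, which shows that it comes from the crosslinking chemistry and doesn't indicate damaged catalase.

Retaining 78% of the activity is a good result, and with a matching previous batch, a clean salt wash and six reuses, there is nothing to change. Store the beads wet in neutral buffer at 4 °C, without freezing or azide, which inhibits catalase. Keep tubes loosely capped during use so the oxygen can escape, and check an occasional treated sample with a peroxide strip to see when the beads need longer contact or replacing.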